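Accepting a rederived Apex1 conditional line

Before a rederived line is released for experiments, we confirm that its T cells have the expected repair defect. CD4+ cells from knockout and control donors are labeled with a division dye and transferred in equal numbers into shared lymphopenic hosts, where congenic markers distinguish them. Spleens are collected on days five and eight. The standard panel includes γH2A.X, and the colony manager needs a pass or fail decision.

Most people would first look for extra γH2A.X in the knockout, a criterion that could fail a good line. Normal T cells stain intensely as they expand. Apex1 deletion lowers that signal, probably through less incision, less cycling and the loss of dying cells.

1. Run naive and activated wild-type standards, because they show how bright healthy proliferation is.
2. Calculate knockout intensity divided by control intensity for each host, so that both share an environment. Expect a value below one, and record it as replication and repair signaling.
3. Compare cells of equal division number and DNA content, since a gap that closes points to reduced cycling.
4. Sort day-five cells that have divided more than twice and assay their DNA with an aldehyde-reactive probe. This step matters most, because γH2A.X does not count uncut abasic sites.
5. Stain for annexin V on day five, since failed repair should increase apoptosis.
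6. Pass the line when confirmed deletion accompanies excess lesions, fewer divisions and more death.

The expected direction comes from limited lymph node evidence, and other labs report mixed results. Check it by staining nodes alongside your first spleens.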